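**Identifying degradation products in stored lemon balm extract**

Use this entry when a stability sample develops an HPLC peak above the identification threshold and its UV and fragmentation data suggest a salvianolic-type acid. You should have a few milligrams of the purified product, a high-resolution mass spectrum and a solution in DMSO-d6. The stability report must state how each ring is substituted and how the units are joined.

1. Establish the molecular formula from the mass spectrum. You need an independent total because aromatic and oxymethine signals in these acids can broaden beyond detection in an otherwise sharp spectrum. Take particular care if an aryl ether may adjoin a carboxyl group.

2. Acquire the proton spectrum and scale the integrals to a sharp one-proton peak. Calculate missing H = formula H − observed C–H − exchangeable H. Do not invent hydroxyls to close the gap, since you could report an oxidation that never happened. If the assignments already satisfy the formula, go to step 7. If both proton and carbon counts are about half those expected, consider symmetry.

3. Pair up the couplings. An aromatic doublet of doublets near 8 and 2 Hz implies a meta partner, whether or not you can see it.

4. **Add a few microlitres of D2O to the same tube, reacquire and recount.** This is the key step, because the first count is only a lower bound. Overlay the traces and search for peaks that have emerged as the OH and COOH signals disappear. Include broad singlets.

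5. If carbons or correlations are still absent, run HSQC and HMBC at around 328 K, taking carbon shifts from the cross-peaks. Broadening affects carbons as well, so their absence at room temperature proves nothing. The temperature and D2O volume come from very few compounds and may need adjusting.

6. If lines stay broad, try methanol-d4 or acetone-d6, because line widths depend on solvent. Keep whichever conditions reveal the most signals.

7. Assign ring substitution now, and link the units by HMBC. Where no correlation crosses an ether, use NOESY, since the recovered protons may be the ones that locate it.

8. Before reporting, verify that every atom is accounted for and every coupling has a partner. There is no fixed number of hidden protons to expect.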